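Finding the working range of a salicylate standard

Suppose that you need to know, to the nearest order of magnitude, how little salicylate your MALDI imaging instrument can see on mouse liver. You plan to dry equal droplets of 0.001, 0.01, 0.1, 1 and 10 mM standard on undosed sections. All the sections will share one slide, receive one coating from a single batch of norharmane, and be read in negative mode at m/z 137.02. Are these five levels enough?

They are enough for a rough range. Under a given coating, more salicylate generally gives more signal until the response levels off, so tenfold steps can bracket the point where the peak emerges from the background.

Such steps do mislead when the quantity being varied is peracetic acid in the norharmane spray. On mouse liver, 5 mM of that additive raises spotted salicylate signal roughly 1.5- to 3-fold, whereas 1 mM does little and 10 mM gives no gain. A tenfold series can pass straight over the useful dose. Here, however, every spot lies under the same coating. Only the analyte changes, and there is no additive optimum to miss.

Place the droplets on comparable areas of tissue, far enough apart that they cannot merge, and include replicates and solvent blanks. Acquire every spot with the same settings, then compare mean intensities over equal areas. Report the detection threshold as lying between the lowest level that consistently stands clear of the blanks and the next level down. Prepare the five standards as planned.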